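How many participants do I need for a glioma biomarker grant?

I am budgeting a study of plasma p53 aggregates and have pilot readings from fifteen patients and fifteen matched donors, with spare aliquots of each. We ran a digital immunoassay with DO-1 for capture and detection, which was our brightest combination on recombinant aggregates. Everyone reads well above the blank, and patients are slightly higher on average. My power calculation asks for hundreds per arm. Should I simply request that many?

Hold off, because your effect size probably reflects the antibody pair. Using DO-1 twice excludes monomers, but healthy p53 forms dimers and tetramers that you cannot assume fall apart in plasma. They are the likely source of your high donor readings, and recruiting more people will not remove that background.

Rerun the spare aliquots on DO-1 beads, comparing your current detector with biotinylated PAb240 at a starting concentration of 0.3 µg/mL. PAb240 recognises a site buried in folded p53. Expect a severalfold weaker patient signal but much better separation. Keep whichever detector distinguishes the groups and puts donors close to the blank, regardless of its brightness on recombinant material.

Then recalculate from the new log-transformed readings. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/difference)² people per arm, using the pooled standard deviation and the difference in means. Allow extra, since small pilots often flatter an effect.

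Also budget for imaging, because PAb240 can bind unfolded monomers, and for independent validation of any cutoff, because clinical evidence for this pair is still limited.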